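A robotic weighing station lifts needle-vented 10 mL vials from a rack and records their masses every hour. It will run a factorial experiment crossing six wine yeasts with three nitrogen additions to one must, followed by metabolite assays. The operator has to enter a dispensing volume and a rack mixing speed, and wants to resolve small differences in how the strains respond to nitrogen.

The settings follow from what each measurement senses. Lost mass is mainly CO2, so it reflects the bulk conversion of sugar. Acetic acid and acetaldehyde take only a small share of that carbon and can therefore multiply while the curve barely moves. Matching the mean curve of a larger shaken reactor cannot vouch for them.

Both compounds respond to oxygen. Transfer per millilitre scales with surface area divided by volume, so it rises with mixing and with smaller fills. Modest aeration, as in 5 mL shaken, usually reduces acetic acid. With 3 mL shaken, the direction reverses and both compounds greatly overshoot the range of wine.

Any vial-to-vial difference in transfer then adds variance, which probably explains why mixing worsens replication. Automated weighing cannot remove variation that arises inside the vials. Enter 5 mL and zero rpm.

The mechanism is unproven and laboratories report differing outcomes, so verify the choice on the station. Give four strains six vials at each setting, compute CV = 100 × SD/mean per strain and trait, and average over strains. Choose the setting with the smallest summed CVs, treating kinetics and metabolites separately.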